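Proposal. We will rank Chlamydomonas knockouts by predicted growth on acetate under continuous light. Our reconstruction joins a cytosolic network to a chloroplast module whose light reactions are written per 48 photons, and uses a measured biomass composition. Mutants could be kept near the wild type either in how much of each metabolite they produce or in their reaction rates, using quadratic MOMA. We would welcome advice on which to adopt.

Review. The second option totals quantities whose sizes are partly a matter of convention. An optimizer cannot tell a number that is large because it matters from one that is large because its unit is small.

Your choice of 48 photons is such a convention. Written per photon, the same reactions would carry 48 times the flux, and their squared deviations would weigh about 2,300 times more. As it stands, they are comparatively cheap to disturb. I cannot say which mutants that favours, but another group could reorder your ranking without changing any chemistry.

Please take the first option. MOMA predictions, including lethality, depend on coefficient scaling, and a distance in metabolite turnover is free of it. Separate reversible reactions into two directions, sum coefficient times flux over the producers of each internal metabolite, and minimize the total absolute departure from wild type. Keep ATP and NADPH in that sum. Look for reactions running both ways at once, which can fake production, and forbid this with binary direction variables if needed. Since the accuracy evidence comes only from yeast, include some characterized algal mutants as a benchmark.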